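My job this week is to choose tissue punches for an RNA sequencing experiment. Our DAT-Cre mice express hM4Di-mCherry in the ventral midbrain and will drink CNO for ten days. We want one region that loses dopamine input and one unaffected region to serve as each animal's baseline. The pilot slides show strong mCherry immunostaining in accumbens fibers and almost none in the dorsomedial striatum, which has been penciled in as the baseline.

That baseline could subtract away a real effect. The slides show little receptor dorsally, but axons with undetectable fusion protein may still run there, and ingested CNO acts on their cell bodies. I will stain matched mice expressing unfused mCherry alongside the pilot tissue, confirm similar midbrain labeling and image both identically. Anywhere the free reporter reaches is potentially affected. I will only call a region unaffected after measuring its dopamine release with and without CNO. Until then, I will compare each punch with the same region from CNO-treated reporter-only mice.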